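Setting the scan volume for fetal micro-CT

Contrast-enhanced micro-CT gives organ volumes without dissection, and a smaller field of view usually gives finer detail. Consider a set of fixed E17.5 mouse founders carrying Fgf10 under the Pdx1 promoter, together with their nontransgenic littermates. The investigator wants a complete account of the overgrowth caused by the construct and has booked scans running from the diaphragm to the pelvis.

Extend every scan through the chest and segment each lung lobe separately against littermate lobes. Roughly half of such founders can be expected to have malformed lungs, sometimes in just one lobe, and an abdominal scan would miss this. Pdx1 is briefly and faintly active in early lung, where FGF10 seems to preserve the expressing progenitors and so prolong its own production. The frequency rests on little evidence, so tally your own founders. Because shape cannot identify the source, reserve specimens for transgene in situ hybridization through all lobes.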